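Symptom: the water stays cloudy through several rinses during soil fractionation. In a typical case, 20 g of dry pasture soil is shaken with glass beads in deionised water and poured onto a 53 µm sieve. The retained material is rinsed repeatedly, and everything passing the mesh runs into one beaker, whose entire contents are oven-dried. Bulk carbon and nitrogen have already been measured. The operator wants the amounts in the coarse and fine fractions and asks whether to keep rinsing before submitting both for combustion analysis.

**Assessment:** Keep rinsing. The cloudiness is silt and clay passing through the mesh, as intended.

Rinsing does bias a carbon budget when a dense fraction has been separated in sodium iodide or sodium polytungstate and its washings are discarded. The soil is then saturated with sodium, and lowering the salt concentration probably disperses it and dissolves organic matter. Such pellets should be dried unwashed and weighed with their salt.

Here the only liquid is deionised water, so there has been no sodium loading and there is no reagent residue. All the water is also dried down with the fine fraction, so whatever dissolves stays in the budget. The ordinary procedure applies.

**Action:**

1. Rinse with small volumes until the water leaving the sieve is clear. Stopping early leaves fine material in the coarse fraction and overstates that pool.
2. If the cloudiness persists, look for intact aggregates on the mesh. If there are any, extend the shaking time and use the same time for every sample.
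3. Remove the beads, rinsing them over the sieve, and transfer the coarse material to a tared dish.
4. Dry both fractions to constant mass at about 50 °C, continuing to evaporate all the collected water.
5. Weigh each fraction and check that together they come close to the starting 20 g.
6. Grind each one thoroughly and measure C and N. If the soil contains carbonates, remove them from the subsamples used for organic C.
7. Multiply each concentration by the fraction's dry mass and divide by the starting dry soil mass to obtain the pool in g/kg soil.
8. Add the pools, divide by the bulk value and multiply by 100 to obtain percentage recovery.

If recovery is poor, check for spills, soil stuck to the beaker and uneven grinding. The number of rinses needs no correction.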